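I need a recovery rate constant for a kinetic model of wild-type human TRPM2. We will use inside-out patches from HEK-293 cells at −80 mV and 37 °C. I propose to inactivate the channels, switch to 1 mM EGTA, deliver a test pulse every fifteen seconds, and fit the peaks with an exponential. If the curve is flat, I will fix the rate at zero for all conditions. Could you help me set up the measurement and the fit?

Each point on a recovery curve counts the channels that became available in a particular wash, less those lost again to earlier test pulses. The wash matters most here. Human TRPM2 remains inactivated for minutes in 1 mM EGTA, at about 1 nM free Ca²⁺, so expect a flat curve. Some current can nevertheless reappear in ligand-free, Mg²⁺-free 10 mM CDTA, where Ca²⁺ is estimated to be in the low picomolar range. Release of tightly bound Ca²⁺ is the likely cause, though stripping Zn²⁺ or Mg²⁺ is also possible. With just an illustrative recording behind it and no measured size, this recovery needs confirming before you fit anything.

1. Include 10 µM dioctanoyl-PIP₂ to maintain PIP₂ and 200 µM AMP to block endogenous currents at every stage.
2. Record the first peak in about 110 µM Ca²⁺ and 32 µM ADP ribose, and let the current inactivate.
3. Assign separate patches to EGTA, 10 mM CDTA loaded to about 1 nM free Ca²⁺, or plain 10 mM CDTA. Match the durations, and omit Mg²⁺ and ADP ribose.
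4. Apply agonists for 1–2 s and divide the response by the first peak.
5. Using a wash that works, sample intervals from ten seconds to several minutes with few pulses per patch. Your proposed train would understate recovery, because each pulse can inactivate a substantial share of what has returned.

Whether this gives a dependable time constant and plateau is still unknown. Returning channels also look much quicker to inactivate, so do not model them as fresh ones.

Keep recovery at zero for patches at physiological Ca²⁺, and let step 3 decide the rest. Use Mg²⁺-free EGTA if it restores current. If loaded CDTA succeeds where EGTA fails, do not model recovery from calculated Ca²⁺ alone. If only plain CDTA succeeds, measure the time course there, with Ca²⁺ trapping as your hypothesis.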